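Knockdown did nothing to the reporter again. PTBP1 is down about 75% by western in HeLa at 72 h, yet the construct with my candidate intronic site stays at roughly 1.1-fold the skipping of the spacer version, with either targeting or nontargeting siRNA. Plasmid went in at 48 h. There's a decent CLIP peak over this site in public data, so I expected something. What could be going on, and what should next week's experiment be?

The main problem is that your site barely differs from the spacer before knockdown, so there is almost no effect to lose. Most likely it is inactive in this setting. PTBP1 often needs several pyrimidine-rich sites in the right positions, and a CLIP peak shows binding without proving repression.

The spacer could also be a silencer, making two active inserts look equal. Check it and its junctions for pyrimidine runs and other intronic motifs, since even a published neutral spacer may have been screened only for exonic ones. Look at absolute skipping too, because a ratio hides both constructs falling together on knockdown. If both are near 0 or 100%, adjust the splice site strength to get into the middle range.

Incomplete depletion comes last, since it wouldn't explain the flat baseline. Still, 25% residual PTBP1 can be enough, and PTBP2 rises to compensate. Test your existing cDNA for increased PTBP2 exon 10 inclusion to see whether the knockdown was functional.

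Next week, compare the current pair with empty reporter, a few unrelated spacers of the same length (any one could be active without a recognized motif), a known PTBP1 silencer, and 100 to 200 nt of native sequence around the peak, both intact and mutated. Run them with control siRNA and combined PTBP1 and PTBP2 siRNAs, about 10 to 20 nM each, keeping your timing. If cloning is slow, start with the constructs you have.

Measure the endogenous exon too. If it responds but your inserts don't, build a native minigene. If only the positive controls respond, I'd move to another candidate.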